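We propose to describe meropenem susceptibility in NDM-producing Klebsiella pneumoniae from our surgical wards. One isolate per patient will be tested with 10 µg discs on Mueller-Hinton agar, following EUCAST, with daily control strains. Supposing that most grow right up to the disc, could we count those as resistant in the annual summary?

Review: This resembles a setting where agar readings mislead. A medium-sensitive response in samples near a cutoff can put many in the wrong category. Cefiderocol discs can thus make susceptible NDM producers look resistant, even below the area of technical uncertainty, so those results need iron-depleted microdilution. Borderline MICs and iron-dependent uptake probably contribute.

Your drug, however, is meropenem. It enters through porins, with no need for iron transport, and NDM hydrolyses it efficiently. Growth up to its disc is the expected sign of resistance, far from any borderline. With controls in range, you could draw the conclusion. Count those isolates as resistant, state the method, and proceed as written.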